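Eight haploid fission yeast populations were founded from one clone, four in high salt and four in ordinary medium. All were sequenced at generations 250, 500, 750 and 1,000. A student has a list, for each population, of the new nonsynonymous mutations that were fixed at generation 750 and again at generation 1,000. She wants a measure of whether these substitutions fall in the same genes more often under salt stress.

Begin with how a gene enters a list. A mutation arises, spreads through its population and is recorded. If evolution repeats itself, other populations record mutations in the same gene, though perhaps at different sites. The first step is therefore to reduce each list to a set of genes.

Take two sets of sizes a and b with c genes in common. Adding a and b counts the shared genes twice, so there are a + b − c distinct genes. The shared fraction is the Jaccard similarity, J = c/(a + b − c).

Next ask whether anything irrelevant enters that denominator. When lists pool every call from a time series, mutations seen only once can add k private genes, giving c/(a + b − c + k). A treatment with larger k then appears less parallel, and the comparison must be run with and without those mutations. Here, however, every listed mutation was fixed in two successive samples. Hence k is zero, a persistence filter would remove nothing, and the usual calculation applies directly.

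Four populations form 4 × 3/2 = 6 pairs. Compute J for the six salt pairs and average them, then do the same for ordinary medium. Let D be the salt mean minus the ordinary mean.

Each population contributes to three pairs, so the pairs are not independent observations. If medium has no effect, though, whole populations are interchangeable. There are 70 ways to label four of the eight as salt populations. Recalculate D for each. The two-sided P value is the fraction, including the actual assignment, whose absolute D is at least as large as that observed.

Report both means, D and P. A positive D indicates greater sharing of these substitutions in salt, although sharing alone does not prove that any particular gene was selected.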